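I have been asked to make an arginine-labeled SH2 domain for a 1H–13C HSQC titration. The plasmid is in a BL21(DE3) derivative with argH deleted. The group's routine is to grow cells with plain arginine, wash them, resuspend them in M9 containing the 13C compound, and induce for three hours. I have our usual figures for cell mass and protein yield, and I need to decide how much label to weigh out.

Ordinary E. coli incorporates supplied arginine along a sigmoid, poorly up to about 40 mg/L and above 85% at 80–120 mg/L, because its own unlabeled arginine competes at low doses. Reports are mixed, but a biomass budget would worry me there.

My strain lacks argH, however, so it cannot make arginine, and washing removes the unlabeled supply. I will budget for new cells and protein as usual, add our normal margin so they don't starve, and check the enrichment of the first batch.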